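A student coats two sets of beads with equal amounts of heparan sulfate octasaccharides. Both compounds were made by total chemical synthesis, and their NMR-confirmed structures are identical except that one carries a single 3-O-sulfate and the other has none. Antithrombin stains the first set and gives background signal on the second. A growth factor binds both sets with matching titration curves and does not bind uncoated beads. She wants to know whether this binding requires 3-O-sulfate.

1. How does an antithrombin signal arise?

It arises when antithrombin meets one of the particular 3-O-sulfated motifs that it recognizes.

2. When can a blank signal mislead, and does it here?

It can mislead with cell-made chains, which may retain other 3-O-sulfated motifs after an HS3ST1 knockout. Her compounds are synthetic and fully defined, so there is no hidden remainder to measure.

3. What should she conclude?

She can take the curves at face value and report that the growth factor binds this octasaccharide without needing 3-O-sulfate.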